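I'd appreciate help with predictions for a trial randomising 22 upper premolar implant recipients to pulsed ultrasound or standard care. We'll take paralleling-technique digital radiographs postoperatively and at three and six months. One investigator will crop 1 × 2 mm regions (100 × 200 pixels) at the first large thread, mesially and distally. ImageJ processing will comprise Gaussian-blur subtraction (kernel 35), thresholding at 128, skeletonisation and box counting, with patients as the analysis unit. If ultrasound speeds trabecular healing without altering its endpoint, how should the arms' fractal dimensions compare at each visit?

Subtracting a blurred copy removes broad brightness differences caused by exposure and tissue thickness. After the usual addition of 128 grey levels, thresholding and skeletonisation reduce the remaining texture to a network of lines, and box counting measures how thoroughly that network fills the region. As new trabeculae form and connect around an implant, the fractal dimension is generally expected to rise.

The small region deserves a thought, because 1 × 2 mm spans only a few trabeculae, and slight shifts in cropping or projection will change the value. To create a false treatment effect, however, those shifts would have to differ systematically between arms. Both share the same landmark, paralleling technique and processing, and averaging the mesial and distal values reduces the scatter. Region size therefore affects precision without changing the predicted pattern.

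Postoperatively, the arms should be similar, apart from chance imbalance, because ultrasound has had no time to act.

At three months, both should have risen from baseline, with the ultrasound arm higher because it is further along the same healing course. This visit should show the largest gap. With about 11 patients per arm, that gap would need to be roughly 1.25 standard deviations for 80% power in a simple comparison, so a modest real lead may not reach significance.

At six months, the ultrasound arm should be levelling off while the controls catch up, leaving similar values in both arms, each above baseline. A small ultrasound advantage could remain if the controls have not quite finished remodelling. Convergence is what faster healing to the same endpoint predicts, so make the baseline-adjusted difference at three months your main comparison.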